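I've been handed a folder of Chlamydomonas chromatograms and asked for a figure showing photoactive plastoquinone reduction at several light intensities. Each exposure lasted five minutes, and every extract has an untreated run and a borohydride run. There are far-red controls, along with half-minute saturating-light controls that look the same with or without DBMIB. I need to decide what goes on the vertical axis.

I'm tempted to call the bright control fully reduced, but DBMIB only vouches for the pool reachable within seconds. That's perhaps half of all plastoquinone, and five minutes of moderate light can reduce two-thirds. Storage pools probably exchange with it, though that is only inferred.

So my first panel will show the reduced fraction of the total, F = untreated/borohydride plastoquinol signal, controls included. My second will show 100 × (F − F_far-red)/(F_bright − F_far-red), labeled as an index, with room above 100%. If points land there, I'll keep them and request a time course.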